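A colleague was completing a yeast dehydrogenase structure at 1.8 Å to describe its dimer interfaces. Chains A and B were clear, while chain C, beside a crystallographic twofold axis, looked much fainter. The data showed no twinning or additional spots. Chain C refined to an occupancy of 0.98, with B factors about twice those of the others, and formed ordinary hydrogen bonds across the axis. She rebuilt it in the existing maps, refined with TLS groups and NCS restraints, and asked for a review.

A hasty review would blame the faint density on two alternative orientations superimposed across the axis, and would send her off to rebuild in an artificial supercell. That treatment is useful when a whole molecule has an occupancy near 1/n and occupies the same space as its symmetry mate. The enlarged cell then allows the alternatives to be built apart.

Chain C, however, is essentially fully occupied, and it meets its mate at normal hydrogen-bonding distances. Both molecules are present together, and the high B factors account for the faintness. Enlarging the cell would fill the map with calculated terms and flatter the fit without revealing anything.

Her procedure is therefore the right one. She should continue in the measured cell with the occupancy of chain C fixed at 1.0, using A and B as guides where its density is poor. Doubtful interface residues deserve an omit map, and the usual checks of rotamers, clashes, R-free and difference peaks still apply. She can then generate the second dimer with the twofold operator and describe its interface.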